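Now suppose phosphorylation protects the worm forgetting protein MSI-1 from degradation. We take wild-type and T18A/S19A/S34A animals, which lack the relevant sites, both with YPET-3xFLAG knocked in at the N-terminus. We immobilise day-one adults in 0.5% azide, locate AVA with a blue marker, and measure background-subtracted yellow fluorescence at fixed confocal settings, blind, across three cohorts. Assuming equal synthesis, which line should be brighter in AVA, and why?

The signal begins with synthesis of the fusion, which is equal by assumption. Steady-state abundance then scales with lifetime, so the unprotected mutant should accumulate less. The tag could disturb MSI-1, but both lines carry it, and erasing the difference would require it to block phosphorylation or override normal turnover. Proximity to the sites makes that conceivable, but nothing here suggests it, and kinases generally recognise short local motifs that the fusion preserves.

Next, YPET must mature and eventually disappear with its partner. Molecules destroyed before maturation are never seen, which would slightly enlarge the difference. Free YPET surviving degradation would shrink it, but proteasomes usually consume the whole fusion, and a substantial persistent fragment would be needed to conceal the effect.

Finally, fluorescence is collected under azide, which can acidify cells and dim yellow proteins. With similar mounting times, both lines should lose about the same fraction, and a few minutes allows little change in protein abundance.

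The wild-type line should therefore be brighter in AVA, because phosphorylation slows removal of its MSI-1. If the substitutions doubled the overall degradation rate, for example, the mutant would show roughly half the background-subtracted signal.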